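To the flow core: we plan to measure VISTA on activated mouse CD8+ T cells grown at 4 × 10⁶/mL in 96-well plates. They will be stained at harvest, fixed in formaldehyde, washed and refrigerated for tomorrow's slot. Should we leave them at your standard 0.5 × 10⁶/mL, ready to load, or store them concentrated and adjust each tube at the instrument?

A night at a new concentration before measurement can matter, because cells may alter their surface in response to their surroundings. Live, activated mouse CD8+ cells reseeded below about 3 × 10⁶/mL lose VISTA within a day, which is easily misread as an effect of activation. Dense cultures keep it for at least three days.

However, that loss happens in living cultures. Yours stay dense until harvest and are already stained and fixed when diluted, so they cannot respond. Storing them concentrated would only add work during your booking. Resuspend at our standard 0.5 × 10⁶/mL, keep the tubes cold and dark, and bring them ready to load.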